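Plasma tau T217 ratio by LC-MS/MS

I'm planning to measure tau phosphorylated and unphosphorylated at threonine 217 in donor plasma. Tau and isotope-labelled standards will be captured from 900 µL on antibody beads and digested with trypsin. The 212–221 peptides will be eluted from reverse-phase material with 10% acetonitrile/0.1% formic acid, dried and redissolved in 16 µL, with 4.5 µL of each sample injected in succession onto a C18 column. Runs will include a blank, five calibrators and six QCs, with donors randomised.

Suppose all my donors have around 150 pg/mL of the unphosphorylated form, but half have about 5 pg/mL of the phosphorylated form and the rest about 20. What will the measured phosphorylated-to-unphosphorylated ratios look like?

The input ratios are 5/150 and 20/150. The question is whether anything treats the two forms, or donors and calibrators, differently without being corrected.

The phosphate changes retention, surface adsorption and ionisation, and elution with only 10% acetonitrile could recover the two peptides unequally. These effects would not cancel in a raw peak-area ratio. However, each form is measured against its own labelled standard, which shares its chemistry and matrix, and then against calibrators. Because the standards enter at capture, later losses reduce signal while leaving the ratio largely intact. Any residual capture or digestion difference between endogenous tau and the standards should scale both donor groups similarly.

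Carryover between successive injections is not corrected this way, since a sample inherits material from its predecessor. Yet donors differ only fourfold. Even 1% carryover from a 20 pg/mL sample adds about 0.2 pg/mL to a 5 pg/mL sample, or 4%. Blurring the groups would need tens of percent, which is implausible for these short, readily eluted peptides. The blank is most informative after the top calibrator.

Sensitivity is tightest in the low group, where roughly 30 attomoles would be injected before losses, assuming full-length tau equivalents. That is demanding but within reach of sensitive targeted nanoflow measurement, and the low QCs will show the precision.

The measured ratios should therefore form two clearly separated clusters near 0.033 and 0.13, about fourfold apart, with somewhat greater relative scatter in the lower group.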